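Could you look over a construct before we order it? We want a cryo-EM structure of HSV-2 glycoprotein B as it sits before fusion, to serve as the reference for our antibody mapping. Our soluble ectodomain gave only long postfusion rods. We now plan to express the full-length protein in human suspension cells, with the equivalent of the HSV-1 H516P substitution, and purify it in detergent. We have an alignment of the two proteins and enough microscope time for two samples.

Leave out the proline. In HSV-1 gB, the central helix is straight in both the closed prefusion and postfusion states, and kinks in an open, primed state. H516P probably penalizes both straight forms, so you would get a primed reference that merely looks prefusion.

Make your first sample full-length wild type, with a signal peptide and an N-terminal tag, extracted in DDM/CHS at pH 8. Keep the N-terminal tethering helix and the membrane-proximal region, which holds the fusion loops. Your ectodomain lacked its membrane restraints, so its collapse says little about the intact protein. With HSV-1, you would expect roughly four particles in five to be closed.

For the second sample, use your alignment to transfer S392C/A527C, without any proline. This disulfide pins domain II to the central helix in the closed position, although it distorts the loop locally.

Subclassify the prefusion-like particles from both samples in three dimensions. Count straight helices with a sealed apex as closed, and kinked tips with a cracked apex as primed. The evidence is limited and comes from HSV-1, so accept the mutant only if it matches your own closed wild-type class.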